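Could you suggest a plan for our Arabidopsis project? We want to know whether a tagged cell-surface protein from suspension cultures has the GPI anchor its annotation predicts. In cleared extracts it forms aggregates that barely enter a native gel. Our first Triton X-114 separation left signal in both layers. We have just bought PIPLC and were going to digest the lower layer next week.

Digesting that layer alone would overlook any anchored protein held in the upper one by aggregation. Unfold everything before you split it.

Mix 120 µL of extract in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride and wait 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS. The mixture still holds about 0.5 M guanidine, enough to make PIPLC fail, so let the phases do the cleanup. Give it 10 minutes at 37°C and 10 minutes unchilled at 21,000 × g, then draw off the entire upper layer. Top up the roughly 50 µL left with 550 µL of the 0.1% buffer and chill to clear.

Now treat duplicate preparations with 8 U PIPLC or buffer for 2.5 hours at room temperature, repartition, and blot. A detergent band that fades only with enzyme supports anchoring.

These conditions are not established for plants. Follow a known PIPLC-sensitive Arabidopsis protein too, and wash once more if it fails to move.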